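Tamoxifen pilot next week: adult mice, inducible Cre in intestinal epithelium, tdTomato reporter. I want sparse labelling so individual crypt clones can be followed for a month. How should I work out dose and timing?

Run a single-injection dose series and choose the dose that leaves about 1 to 5% of crypts labelled. Standard regimens of 75 to 100 mg/kg for several days label far too much. For Villin-CreERT2, I'd start with 0.1, 1 and 10 mg/kg intraperitoneally. For the less efficient Lgr5 knock-in driver, try 5, 15 and 50 mg/kg. These are starting brackets, as the common tdTomato reporters recombine very readily.

Dissolve tamoxifen in corn oil at 10 mg/ml at 37°C, protected from light, and dilute so every mouse gets 5 ml/kg. Use two or three mice per dose per time point, matched for age and sex. Include oil-only mice carrying both Cre and reporter, because leaky recombination can rival a low dose. House treatment groups separately, since tamoxifen transfers between cage mates.

Collect at day 3 to check that labelled crypts mostly contain one cell or a tiny cluster, and at day 28 to 30 to see how many clones persist. With Villin, most initial label is in short-lived cells and disappears within a week or so, so add a day 7 group if you can. Many stem cell clones are also lost through neutral drift, while survivors expand to fill much or all of their crypt. For the main experiment, days 4, 7, 14 and 28 cover this well.

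Fix opened, flattened gut in 4% paraformaldehyde for two to four hours and image native fluorescence in whole mounts. Score at least 500 crypts per mouse from the same measured region, since recombination varies along the gut and colon often needs more drug. Take the highest dose that still gives isolated, single-origin clones, adjusting threefold if you fall between doses.

If the oil controls already show many labelled crypts, lowering the dose won't help, so switch to a less sensitive reporter such as Confetti. Following the very same clones over time requires repeated intravital imaging, whereas timed collections give you clone size distributions.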